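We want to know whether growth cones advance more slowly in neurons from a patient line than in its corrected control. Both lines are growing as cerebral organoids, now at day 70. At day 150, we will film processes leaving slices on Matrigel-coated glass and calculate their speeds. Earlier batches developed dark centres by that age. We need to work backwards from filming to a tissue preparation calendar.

A slice yields growth cones on glass only if it attaches, and slices that have floated for days can lose that ability. The calendar follows from this.

First, consider the two possible losses. Leaving organoids whole sacrifices their centres, but dead cores usually drop out and the surviving rings still sprout. Slicing at day 70 protects the centres but risks leaving nothing attached to film. Therefore, accept the necrosis.

Second, age does not force an early cut, since fresh slices can attach even at around eight months.

Third, processes need about four days to emerge. With one day of margin:

**Cutting day = plating day = filming day − 5.**

Keep both lines whole until day 145. With the coated glass ready, cut 200–250 µm sections, incubate them for just 1–3 hours, and plate those with healthy rims. Confirm attachment when feeding on day 147. Stain after filming, because astrocytic processes can resemble neurites.

The starting premise has only qualitative support. Before building any delay into the calendar, test it against immediate plating within one batch.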